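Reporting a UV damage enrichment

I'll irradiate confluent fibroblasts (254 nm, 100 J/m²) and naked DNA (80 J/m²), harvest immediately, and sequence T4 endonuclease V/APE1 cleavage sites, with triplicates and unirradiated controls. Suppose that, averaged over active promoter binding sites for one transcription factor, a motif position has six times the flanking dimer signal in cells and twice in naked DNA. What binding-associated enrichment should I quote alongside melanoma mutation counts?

Your two ratios separate what the sequence does by itself from what the cellular setting adds. The twofold peak in naked DNA reflects the motif's intrinsic tendency to form dimers, so it needs dividing out of the sixfold peak. Because each sample is normalized to its own flanks, the difference between 100 and 80 J/m², and any general shielding in cells, cancels as long as damage rises linearly with dose.

The main thing to consider is whether these doses are high enough to break that linearity. At 254 nm, dimers can be reversed as well as formed, so a hotspot could approach a plateau and distort the ratio. That would require something like several percent of the molecules to be dimerized at that position. As a rough estimate, your doses produce one dimer every few to ten kilobases, leaving even a sixfold hotspot damaged in well under one percent of copies. Saturation should be negligible, and so should displacement of the factor by earlier lesions at the same site. Immediate harvesting also leaves little time for repair to reshape the pattern.

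The other consideration is that sunlight has longer wavelengths, which particularly favor dimers at methylated cytosines. Active promoters are mostly unmethylated, however, and the effect of binding comes largely from the spacing and alignment of adjacent bases. Wavelength could shift the exact value somewhat, but is unlikely to overturn it.

I would quote about threefold, calculated as six divided by two, and describe it as the binding-associated enrichment of cyclobutane dimer formation in fibroblasts at 254 nm, relative to naked DNA and normalized to flanks. Give the two underlying ratios and the dinucleotide involved. Alongside it, use melanoma counts corrected for sequence context, bearing in mind that mutation enrichment need not also be threefold, since repair and deamination act after the damage forms.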